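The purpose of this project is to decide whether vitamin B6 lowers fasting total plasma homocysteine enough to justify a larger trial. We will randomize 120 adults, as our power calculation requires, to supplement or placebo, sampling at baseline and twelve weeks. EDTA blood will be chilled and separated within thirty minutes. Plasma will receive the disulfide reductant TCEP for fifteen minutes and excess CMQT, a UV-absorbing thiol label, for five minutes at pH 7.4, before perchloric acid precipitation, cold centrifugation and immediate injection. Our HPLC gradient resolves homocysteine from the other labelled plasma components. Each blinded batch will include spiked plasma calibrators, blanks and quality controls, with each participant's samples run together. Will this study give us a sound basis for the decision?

The most damaging error would be an effect of the supplement on the assay, because randomization and blinding would not remove it. Vitamin B6 raises plasma pyridoxal phosphate, an aldehyde that can condense with homocysteine into a ring, hiding the thiol from CMQT. TCEP reduces disulfides and would not be expected to open that ring. However, supplemented plasma typically contains a few tenths of a micromole of pyridoxal phosphate per litre, against roughly ten micromoles of homocysteine. Even complete capture would hide only a few percent. Most of the aldehyde is also bound to albumin, and cysteine, about twenty-five times more abundant than homocysteine, competes for the rest. The plausible loss is therefore negligible.

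Sample handling could also shift the values, since blood cells keep exporting homocysteine after collection and reduced thiols can reoxidize. Chilling and separation within thirty minutes limit the export. TCEP remains present during labelling, excess CMQT reacts rapidly at this pH, and the product is stable in acid. Reduction precedes precipitation, so the protein-bound majority is recovered. Plasma calibrators account for routine losses, and running each participant's samples together keeps batch differences out of the measured change.

The biological question is whether fasting samples could miss an effect. B6 supports transsulfuration, which matters most after a methionine load, whereas fasting concentrations depend more on remethylation through folate and B12. The reduction may therefore be small. Yet fasting homocysteine is exactly what the decision concerns, so a small or absent effect would be a useful answer.

Finally, dietary drift and regression to the mean could lower concentrations without treatment. Both should affect the randomized arms alike, so the placebo comparison accounts for them. Enrolment meets the power calculation, and twelve weeks is ample for B6 status to change.

None of these risks is likely to distort the comparison. The study can be expected, with high confidence, to give a sound basis for the decision, and it should go ahead as planned.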